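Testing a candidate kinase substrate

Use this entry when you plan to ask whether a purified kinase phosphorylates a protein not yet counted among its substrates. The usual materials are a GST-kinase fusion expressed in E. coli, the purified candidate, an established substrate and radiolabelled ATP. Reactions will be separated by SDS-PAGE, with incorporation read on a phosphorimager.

1. Prepare the kinase without GST, by cleavage or by swapping to a His or FLAG tag. This matters most, because a fusion can label an extra substrate. With radiolabelled ATP, human GST-VRK1 labels BAF and, more weakly, free histone H3. Removing GST leaves BAF labelling unchanged but makes H3 labelling undetectable. Whether other kinases do this isn't established, so check yours.
2. Run four reactions side by side: each enzyme form with each substrate. The established substrate shows whether the GST-free enzyme is still active. With the fusion alone, it cannot validate the candidate, and replicates would carry any artefact along.
3. Use equal molar enzyme concentrations and stay below signal saturation. Equal masses would supply fewer molecules of the heavier fusion, and saturation hides differences.
4. Compare the forms on each substrate. If only the candidate signal disappears, record it as dependent on the GST preparation. Credit the kinase with the candidate once the GST-free form labels it too.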